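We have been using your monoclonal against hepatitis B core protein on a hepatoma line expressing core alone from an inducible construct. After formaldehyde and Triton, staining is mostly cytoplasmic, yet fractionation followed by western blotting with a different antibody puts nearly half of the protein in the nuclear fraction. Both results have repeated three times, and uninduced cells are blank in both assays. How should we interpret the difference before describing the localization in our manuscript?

The likeliest explanation is that staining underdetects nuclear core, because epitope recognition can depend on assembly state and binding partners, whereas westerns detect denatured protein. However, cytoplasmic capsids can also contaminate nuclear pellets. We suggest three checks:

1. Blot equal cell equivalents for tubulin, calnexin and lamin. If either of the first two appears in the nuclear fraction, add a mild detergent wash and remeasure.

2. Stain with an antibody against another epitope, including your western antibody if suitable. Nuclear signal would support epitope selectivity.

3. Try our antibody after cold methanol fixation or citrate retrieval (pH 6, 95°C, 10 minutes), alongside uninduced cells.

Match induction time and confluence, since both affect localization. If the difference persists, report both results with their methods, and avoid calling core predominantly cytoplasmic.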